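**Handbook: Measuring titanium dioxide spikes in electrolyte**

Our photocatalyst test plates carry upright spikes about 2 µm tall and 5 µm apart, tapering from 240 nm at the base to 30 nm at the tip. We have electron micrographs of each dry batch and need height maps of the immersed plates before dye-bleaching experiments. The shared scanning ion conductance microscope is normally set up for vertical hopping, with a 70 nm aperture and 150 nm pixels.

1. **Work out whether the spikes can stop the pipette.** For height H, the wall angle from vertical is arctan[(base width − tip width)/(2H)], or about 3° for these plates. Such walls block very little current, so the setpoint may not be reached until the pipette nears the plate. Because the apex is also smaller than the aperture and well below the pixel spacing, expect the default setup to miss whole spikes.

2. **Incline the pipette and its hopping axis together.** Start near θ = 35° above the plate. A wall obstructs more current when the aperture points toward it. Finer pixels cannot provide that sensitivity, and correcting for tip broadening cannot restore an unrecorded peak.

3. **Make each hop longer than H/sin θ.** Only part of an inclined withdrawal is upward, so clearing an isolated spike takes more than 3.5 µm.

4. **Rotate the plate and scan again.** Each spike hides a strip of length H/tan θ, here about 2.9 µm, along with its own far face.

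5. **Transform the data before reading heights.** The slanted view makes spikes look like steps. Correct the slope and rotate into plate coordinates using height = w sin θ + u cos θ. The w axis runs back along the pipette, and u is the upward perpendicular.

6. **Check shape, spacing and noise.** Use the micrographs to confirm that the peaks match the spikes. Scan a calibration grid at 35°, because noise measured vertically may understate your uncertainty.

7. **Validate the settings on a spare, known plate.** This guidance rests on sparse observations of silicon needles and supplies no firm cutoff angle. Test your aperture, setpoint and pixel size, then examine the spare for damage, because the pipette might touch spikes sideways.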